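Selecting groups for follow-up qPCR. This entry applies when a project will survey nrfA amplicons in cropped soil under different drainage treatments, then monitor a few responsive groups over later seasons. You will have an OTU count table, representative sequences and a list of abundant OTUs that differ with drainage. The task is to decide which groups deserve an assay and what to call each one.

1. Begin with nrfA references of established clade. FunGene's plain lineages leave many abundant, responsive soil OTUs at "Bacteria", so a shortlist based on those names can miss major responders. A clade-labeled database leaves far fewer unclassified.
2. Include soil clones belonging to those clades, and pad their missing ranks. Closer references may account for the improvement.
3. Prefix every rank: `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Take the clade from the gene's assignment, never from the organism's name. Whether the labels themselves help is unsettled, so steps 2 and 3 together cover both explanations.
4. Classify the representatives with the Wang method in mothur's classify.seqs. A 50% cutoff is workable, though not shown to be optimal. It refers to bootstrap support and says nothing direct about percent identity.
5. Record clade and deepest supported taxon. Having more names does not prove they are more accurate, so keep any unclassified responders on the candidate list too.
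6. Choose targets by abundance and response, and design assays from their sequences. Label any assay for a clone-only group by its clade, since no organism has been identified.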